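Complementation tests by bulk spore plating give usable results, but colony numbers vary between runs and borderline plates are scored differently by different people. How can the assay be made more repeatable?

Score a ratio instead of a raw colony count. Plate each spore suspension on haploid selection with and without selection for the deletion, keeping plasmid selection in both. This cancels most variation in sporulation and plating, and full rescue should approach 0.5.

Then fix the scoring rule in advance. Run empty vector and the native gene alongside three independent transformants, and express each ratio relative to the native control. Reasonable starting cutoffs are above 50% for rescue and below 10% for a provisional negative, adjusted using known cases. Photograph on fixed days and count coded images with one Fiji macro and a set minimum colony size. Record size too, since weak rescue often gives plenty of tiny colonies.

To reduce the remaining variation, standardize pregrowth, sporulation time and media batches, and check for tetrads before plating. Digest asci with Zymolyase and disperse the spores in dilute detergent, because clumps distort counts. Plate two dilutions, aiming for 100 to 300 colonies, and repeat any run whose controls fail.

Anything between the cutoffs should get a second test. With a URA3 plasmid and an essential gene, true rescues fail to grow on 5-FOA, while escapers grow. Dissect about 20 tetrads, with both controls, for whatever is left and any negative you'll report as noncomplementing, since plating can miss rescue even when the native control works. Count recurring plasmid-dependent deletion spores as rescue, even if their colonies are small. Not every setup has this problem, so compare your plating and tetrad calls to check yours.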